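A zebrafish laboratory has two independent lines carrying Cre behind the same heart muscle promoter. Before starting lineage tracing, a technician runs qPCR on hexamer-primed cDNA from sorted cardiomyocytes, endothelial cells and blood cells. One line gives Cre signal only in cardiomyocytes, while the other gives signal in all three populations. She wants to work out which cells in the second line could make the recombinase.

Hexamers copy sense (S) and antisense (A) RNA into templates for one amplicon, so her signal measures S + A. Only S encodes Cre. This ambiguity may explain why RIP-mOVA mice show Ova signal in thymic dendritic cells while RIP-OVAhi mice, sharing the promoter, show it only in mature medullary epithelium.

Two unknowns require two measurements. Reverse-transcribe with the reverse primer for S and separately with the forward primer for A. Using standard curves, subtract no-primer background and report S and S/(S+A). Her line may truly leak, so check by sense-specific in situ hybridization.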